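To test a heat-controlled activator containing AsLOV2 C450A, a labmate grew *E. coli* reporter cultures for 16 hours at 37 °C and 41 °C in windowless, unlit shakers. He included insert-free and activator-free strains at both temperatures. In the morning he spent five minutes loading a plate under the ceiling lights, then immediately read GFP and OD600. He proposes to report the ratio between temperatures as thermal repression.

His analysis is appropriate. C450A hybrids can switch off when blue light shines on them for hours, which would depress the 37 °C reference. These cultures grew in darkness, however, and five minutes of room light should barely affect GFP that accumulated overnight. He can go ahead and divide fluorescence by OD600, then divide the 37 °C value by the 41 °C value. Provided the hybrid falls toward the activator-free background while the insert-free strain stays high, that ratio measures thermal switching.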